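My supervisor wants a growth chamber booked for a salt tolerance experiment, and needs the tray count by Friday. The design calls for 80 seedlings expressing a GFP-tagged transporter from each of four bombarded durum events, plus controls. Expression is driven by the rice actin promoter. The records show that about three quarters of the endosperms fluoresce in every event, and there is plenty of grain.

The tray count depends on how many bright grains become expressing plants, which those ratios cannot tell me. Even with an actin promoter, expect roughly one in ten to give a dark seedling, and in some events every one. Such an event would make the transporter look useless against salt.

Today I'll start embryo halves from scored grains of each event. Among bright grains, if a give fluorescent seedlings and b give dark ones, I need 80 × (a+b)/a, plus spares. If a is zero, I'll replace the event. Only visibly expressing seedlings will enter the transgenic groups.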